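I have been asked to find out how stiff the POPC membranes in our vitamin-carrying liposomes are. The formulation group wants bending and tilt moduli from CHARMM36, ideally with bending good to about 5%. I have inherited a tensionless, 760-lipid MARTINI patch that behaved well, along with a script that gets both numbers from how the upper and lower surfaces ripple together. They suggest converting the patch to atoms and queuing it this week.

First I must size the box for CHARMM36 itself. Leaflets move together only below a decoupling wavevector, qd, which depends on the force field. For DPPC it is about 25% lower in CHARMM36 than in MARTINI, which nearly doubles the lipids needed. Extra run time cannot add the missing wavelengths.

I don't know that POPC shifts equally, so DPPC's 0.82 nm⁻¹ and 1,800 lipids are only starting guesses. With N lipids of area a, the side is L = √(Na/2). I'll list q = (2π/L)√(i² + j²) for integer i and j, and require at least four distinct nonzero magnitudes below 0.9qd.

From the two phosphorus surfaces' Fourier amplitudes, I'll calculate C(q) = Re⟨h₊h₋*⟩ and fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. The bending modulus κ, tilt modulus κθ and qd all stay free. Then I'll recount using the fitted qd and enlarge the patch if necessary.

The longest ripples relax slowly, so I'll budget a microsecond or more, judging errors from equal-magnitude wavevectors and changes of fitting range.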